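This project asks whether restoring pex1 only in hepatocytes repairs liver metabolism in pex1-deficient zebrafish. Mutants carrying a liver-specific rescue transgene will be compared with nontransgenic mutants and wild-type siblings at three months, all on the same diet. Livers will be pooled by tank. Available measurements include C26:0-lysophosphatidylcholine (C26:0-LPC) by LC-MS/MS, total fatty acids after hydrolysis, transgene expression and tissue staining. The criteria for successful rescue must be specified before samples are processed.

Efficacy will be judged on total hepatic C26:0, supported by diet-derived phytanic and pristanic acids. We predict that these will move toward wild type. A decline in C26:0-LPC will not be required, and our working prediction is that it will stay near mutant levels.

We separate these outcomes because sharing a fatty acid does not make lipids respond together. Bulk C26:0 can clear while a small LPC pool is maintained by phospholipid turnover or possibly by uncorrected tissues. Requiring both to fall could misclassify a functioning liver.

Each homogenate will be split between the two assays. For markers that distinguish the controls, we will report (mutant − transgenic mutant) / (mutant − wild type), with 95% confidence intervals obtained by resampling tanks. Markers will not be averaged into one score.

Persistent LPC will be considered compatible with rescue if transgene expression is confirmed and peroxisomal staining, histology and the other lipids recover. Abnormalities across these measures will suggest inadequate correction.

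These predictions come from limited mouse evidence. The paired assays will test whether they hold in fish.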